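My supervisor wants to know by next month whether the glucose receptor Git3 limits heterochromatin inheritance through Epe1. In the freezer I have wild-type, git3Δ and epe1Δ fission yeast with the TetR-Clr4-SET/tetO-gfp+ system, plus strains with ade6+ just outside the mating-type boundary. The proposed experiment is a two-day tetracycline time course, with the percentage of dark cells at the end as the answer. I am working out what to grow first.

The untreated cultures come first, because git3Δ need not behave like epe1Δ. It lowers Epe1 yet weakens silencing of this reporter before release, so a low final percentage could masquerade as lost memory. That rests on little evidence, and I should see how large the defect is here.

I will gate at the 99th percentile of GFP-negative cells and compare full distributions against silenced wild type and an unsilenced control. For matching baselines, retention is final off fraction over initial off fraction, compared by doublings and hours. If git3Δ is shifted, I will report defective initial silencing and leave inheritance open. Normalizing would not give it the same starting chromatin.

The boundary strains can test the Epe1 link separately, by colony color and RT-qPCR. I expect git3Δ to increase silencing there, though less than epe1Δ. The double mutant should resemble epe1Δ, and adding cgs1Δ to git3Δ should raise Epe1 and reduce spreading. I will measure Epe1 protein, since mRNA would miss a translational change. Even if all this holds, it demonstrates spreading and leaves inheritance unanswered.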